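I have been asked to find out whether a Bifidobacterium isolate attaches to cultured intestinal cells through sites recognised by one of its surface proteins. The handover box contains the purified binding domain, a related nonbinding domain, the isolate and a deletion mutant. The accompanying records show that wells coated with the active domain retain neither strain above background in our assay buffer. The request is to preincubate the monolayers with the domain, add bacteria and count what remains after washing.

Could the protein I add give the bacteria something new to hold? That is a risk with self-associating adhesins, where domain bound to the host may link to its counterpart on the bacteria, producing clumps and concealing inhibition. I would then need another adhesin sharing the ligand as my blocker.

Here, though, the immobilised domain is active and does not capture the isolate, so that link is missing. I will use it as requested, with buffer and equimolar nonbinding domain as controls and the mutant as background. I can read a specific fall in counts as ordinary competition.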